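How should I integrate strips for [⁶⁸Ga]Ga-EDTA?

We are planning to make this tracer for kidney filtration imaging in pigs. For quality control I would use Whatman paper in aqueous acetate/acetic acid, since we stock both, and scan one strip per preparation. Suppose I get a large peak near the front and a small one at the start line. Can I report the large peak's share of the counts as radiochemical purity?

You can once you know where unchelated gallium goes on those strips. It is known from Ga-citrate testing that free ⁶⁸Ga can give two peaks on paper in aqueous acetate, one of them close to the front. Your large peak could therefore include unlabelled gallium, and nothing in the product trace would tell you. Not every lab gets the same result, so test your own supplies.

Spot generator eluate on one strip and your Ga-EDTA on another. Use your normal paper, buffer and way of spotting, then overlay the scans.

If the eluate contributes nothing where Ga-EDTA runs, stay with paper and report 100 × product counts / total strip counts.

If it contributes anything there, try iTLC-SG with 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water, which holds free gallium near Rf 0.1. The clean separation is established for the citrate complex, so rerun both controls to locate your tracer. Adopt the new strips if the peaks are well apart, dividing the scan between them, and choose another system if they overlap.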